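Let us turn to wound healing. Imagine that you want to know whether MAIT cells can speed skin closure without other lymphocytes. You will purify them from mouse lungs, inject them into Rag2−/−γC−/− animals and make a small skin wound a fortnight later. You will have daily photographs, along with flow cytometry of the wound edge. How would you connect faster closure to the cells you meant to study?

You might point to your excellent sort. But conventional T cells that begin below one in a hundred will be approaching one in ten by the day you make the wound.

So give anti-CD4 and anti-CD8 intraperitoneally, 0.1 mg of each, two days after transfer. Repeat on day five or six, and stop. Many of you will object that MAIT cells carry those molecules too. They do, and yet the established graft contains CD4+, CD8+ and double-negative MAIT cells. Their overall frequency barely changes, while conventional cells become undetectable. We don't know why, and we can't conclude that MAIT cells escape killing.

That describes the established graft, and wounded skin needs its own check. Share one sort between treated and untreated mice. At two weeks, and again at your wound sampling time, look for tetramer-negative T cells and compare absolute subset counts. Also wound some mice given only antibodies, in case treatment affects closure. If the graft is clean and the counts hold, use treated animals and keep all three subsets in your gates.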